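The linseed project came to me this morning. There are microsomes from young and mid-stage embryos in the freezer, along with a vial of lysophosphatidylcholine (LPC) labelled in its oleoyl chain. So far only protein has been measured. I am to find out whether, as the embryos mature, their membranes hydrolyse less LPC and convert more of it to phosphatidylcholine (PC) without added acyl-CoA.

The standard design would give both stages the same generous dose, but a large excess can favour free fatty acid and conceal the transacylation I am comparing. The stages may also contain different amounts of LPC already.

My first job is therefore to isolate each preparation's LPC by TLC and quantify its methyl esters by gas chromatography against an internal standard. That gives E, the nmol per tube, and my addition, A, will match it. Safflower's figure of about 14 nmol/mg protein is only a guide for linseed. Evidence for the dose effect is thin, so I will run 0.5, 1, 2 and 5 times E, sampling over 15 minutes at 30 °C.

New PC can pass into diacylglycerol, probably by headgroup exchange, so I will sum those two bands as T. With fatty acid counts as H, I can compare T/(T + H) between stages. For nmol of PC, I will use approximately T/(2S), where S is stock specific activity times A/(A + E). Using the stock value alone would halve my amounts.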